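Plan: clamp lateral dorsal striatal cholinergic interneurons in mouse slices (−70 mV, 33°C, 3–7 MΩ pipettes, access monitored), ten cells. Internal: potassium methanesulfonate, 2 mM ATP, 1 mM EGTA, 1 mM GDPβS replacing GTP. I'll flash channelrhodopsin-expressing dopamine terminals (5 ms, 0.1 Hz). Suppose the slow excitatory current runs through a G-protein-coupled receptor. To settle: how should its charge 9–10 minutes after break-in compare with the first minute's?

I'll start at the terminals, where each flash releases transmitter. Ten minutes at 0.1 Hz is sixty flashes, and dopamine terminals recover slowly, so some charge could be lost before a receptor is ever reached. Much of that depression should develop within the first few flashes, though, and I could let it settle by starting stimulation before break-in.

Transmitter that escapes uptake binds the receptor, which prompts its G protein to exchange GDP for GTP. GDPβS competes at that step while the cell's own GTP drains into the pipette. A nucleotide this small should reach the soma and proximal dendrites within a few minutes through a 3–7 MΩ tip. My first minute should therefore be largely unblocked, whereas by the tenth, mainly the poorly dialysed distal dendrites should still respond.

Could dialysis alone remove the response? To mimic a strong block, washout would have to destroy most of the signalling in ten minutes. These are large cells, supplied with ATP and only modest calcium buffering, and G-protein currents ordinarily outlast such a short recording when GTP is present. Some drift is plausible, but near-complete loss is unlikely. Interleaved cells with GTP would measure both this and any decline in release.

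Finally, channel current has to reach my pipette and be integrated. Slow charge is fairly insensitive to small changes in access, which I'm monitoring anyway. An overlapping D2 potassium current could subtract from it, but that current has limited driving force at −70 mV and also needs G proteins, so it should fade too.

I expect the charge at 9–10 minutes to be much smaller than in the first minute, as a rough estimate a third or less, perhaps with a small residual current. Cells recorded with GTP should retain most of their response, which would tie the loss to G-protein blockade.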